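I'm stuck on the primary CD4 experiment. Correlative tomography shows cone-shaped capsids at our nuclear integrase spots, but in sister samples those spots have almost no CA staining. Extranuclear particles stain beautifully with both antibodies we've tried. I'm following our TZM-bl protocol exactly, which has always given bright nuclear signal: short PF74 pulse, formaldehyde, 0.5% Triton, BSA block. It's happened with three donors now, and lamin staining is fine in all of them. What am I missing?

You're most likely missing a methanol step. Nuclear capsids are coated in CPSF6, which hides CA from antibodies. Either PF74 or methanol exposes them in TZM-bl, but primary CD4 T cells need both, for reasons that aren't clear. Your cones argue against uncoating, extranuclear particles need no unmasking, and good lamin staining only shows that antibodies reach the nuclear edge.

Keep the PF74 and add methanol. Fix in 4% formaldehyde for 15 minutes, wash, treat with 100% methanol at −20 °C for 10 minutes, then rehydrate, block and stain overnight at 4 °C. Methanol can dim fluorescent proteins, so have an antibody against your integrase tag ready.

The other possibility is that the pulse isn't displacing CPSF6 in these cells. Try 15 µM for two hours in total, and keep it in the washes and while the cells settle onto coverslips, since binding is reversible. Then find the shortest pulse that works, because PF74 can open capsids and move them out of speckles. Measure location, capsid integrity and DNA exposure without it, including your tomography.

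Split one donor's cells four ways, Triton or methanol, each with PF74 or DMSO, and run TZM-bl alongside. Costain for CPSF6 and score the fraction of nuclear integrase spots with CA. Compare spots per nucleus too, since PF74 may make some disappear. If CPSF6 stays on the spots, work on the pulse. If it leaves but CA appears only with methanol, extraction was the problem.

Should neither work, try citrate retrieval at pH 6 and 95 °C for 10 minutes, detecting integrase by antibody. Meanwhile, don't score CA-negative spots as uncoated.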